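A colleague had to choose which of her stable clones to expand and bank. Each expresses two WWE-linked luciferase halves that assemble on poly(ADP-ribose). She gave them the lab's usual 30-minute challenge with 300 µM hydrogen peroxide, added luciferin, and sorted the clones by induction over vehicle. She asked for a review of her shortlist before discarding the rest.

This shortlist could send her best clones to the waste. The reporter responds at roughly 12.5–50 µM peroxide, whereas 300 µM suppresses luminescence and can make good clones seem unresponsive. She should keep them all and retest at 25 µM, bracketed by twofold steps, because the ceiling may differ in her cells. Alongside them she needs a matched line with the nonbinding WWE substitution R163A, which reveals effects on luciferase itself. A clone deserves banking when its treated-to-vehicle ratio rises at a dose that leaves the mutant's ratio near one.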